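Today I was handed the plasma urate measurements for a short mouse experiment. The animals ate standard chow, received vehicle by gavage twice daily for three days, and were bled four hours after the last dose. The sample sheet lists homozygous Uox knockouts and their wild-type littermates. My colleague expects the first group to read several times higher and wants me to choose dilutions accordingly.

Would I doubt that expectation? I would if it were scaled from injected to oral oxonic acid. Brief gavage at 1.5 g/kg twice daily can leave ICR mice near baseline at four hours, reaching only about 120 µM with inosine, whereas 250 mg/kg daily for a week can raise urate in Kunming mice, with kidney injury. Those mixed results across labs call for piloting.

But these knockouts have no uricase, so incomplete inhibition cannot arise. I'll expect high urate, dilute their samples accordingly, and check as usual that readings fall within my standards.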